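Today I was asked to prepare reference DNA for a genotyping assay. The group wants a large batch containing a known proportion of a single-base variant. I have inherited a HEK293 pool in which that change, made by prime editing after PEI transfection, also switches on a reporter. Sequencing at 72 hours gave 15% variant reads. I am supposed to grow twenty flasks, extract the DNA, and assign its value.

I cannot assign 15% to DNA harvested weeks later. Without selection, variant carriers will probably lose ground, presumably because transfection hit them hardest. That is not firmly established, so I will track each passage and sequence the final batch itself. To learn whether the variant affects growth, I will sort carriers and noncarriers, wait for recovery, and follow a half-and-half mixture. If too little variant remains, I will start again with milder delivery or a selectable editor. For integration I would pick CAG over CMV and investigate expression before doubting the guide.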